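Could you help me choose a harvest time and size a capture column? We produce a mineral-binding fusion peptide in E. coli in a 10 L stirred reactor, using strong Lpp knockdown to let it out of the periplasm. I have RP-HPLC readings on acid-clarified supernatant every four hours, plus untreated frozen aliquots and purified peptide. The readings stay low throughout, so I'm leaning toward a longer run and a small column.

Remeasure before deciding either. Acid treatment followed by HPLC can miss almost all product here, probably because it sits inside outer membrane vesicles, even when spikes recover well.

Heat the untreated aliquots in SDS buffer and run dilutions on Tricine gels with purified standards. Quantify the intact Coomassie band within the linear range. Its micrograms divided by microliters of original supernatant gives g/L.

Choose your harvest from that curve, trusting HPLC only if early, middle and late samples agree. Test capture at small scale before sizing, because enclosed peptide may escape recovery.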